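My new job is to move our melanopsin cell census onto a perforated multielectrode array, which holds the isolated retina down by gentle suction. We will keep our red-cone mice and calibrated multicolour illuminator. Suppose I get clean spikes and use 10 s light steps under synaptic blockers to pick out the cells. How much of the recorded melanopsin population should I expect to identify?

I could get only a third of the putative cells, however clean the spikes. Comparing cone-matched, melanopsin-high and melanopsin-low steps before the blockers can reveal an almost separate group through stronger sustained firing. I'll accept passes on either test, though scant evidence suggests a third could be false.

Other labs' outcomes vary, so I'll check ours first. If the additions don't beat shuffled trial labels, I'll drop the comparison. If 60 s blockade steps capture most, I'll extend the steps. Otherwise, I'll run both.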